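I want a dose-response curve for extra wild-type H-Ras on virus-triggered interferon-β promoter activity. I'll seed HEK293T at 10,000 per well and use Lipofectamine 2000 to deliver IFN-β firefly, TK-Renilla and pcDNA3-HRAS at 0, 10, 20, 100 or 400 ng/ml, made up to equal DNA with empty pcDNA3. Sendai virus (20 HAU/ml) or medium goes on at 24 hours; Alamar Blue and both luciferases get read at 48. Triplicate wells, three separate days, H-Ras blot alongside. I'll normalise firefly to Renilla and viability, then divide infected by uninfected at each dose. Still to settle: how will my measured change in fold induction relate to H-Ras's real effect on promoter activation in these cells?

The obvious reading is that fold induction tracks H-Ras's effect on virus-triggered promoter activation. Could the top dose instead depress the signal by competing for expression machinery? To distort the curve, competition would have to affect firefly differently from Renilla, and do so differently in infected and uninfected wells. Empty pcDNA3 keeps total DNA and CMV promoter load essentially constant, and 400 ng/ml is only about 40 ng in a 100 µl well. Any general drag from making H-Ras should largely cancel in the two ratios. The obvious reading therefore holds: relative to empty vector, the change in fold induction should reflect the real effect in both direction and approximate size.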